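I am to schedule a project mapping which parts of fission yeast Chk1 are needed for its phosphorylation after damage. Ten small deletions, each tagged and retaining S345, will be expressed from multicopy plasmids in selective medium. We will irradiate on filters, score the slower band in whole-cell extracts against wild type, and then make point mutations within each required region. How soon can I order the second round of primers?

The order depends on the negatives, and those will come from a test shown to work only on the intact protein. Responses that fall short of a test's threshold all look alike, whether they are reduced or abolished. I remember this from Chlamydia: tryptophan-free medium switches on starvation genes, yet fails to cause a loss of downstream transcript that harsher starvation reveals in one gene. That response probably needs a deeper shortage, so the easy marker cannot vouch for its absence.

My easy marker is the wild-type shift. Only a modest share of multicopy Chk1 shifts, and a deletion could lower that share below visibility. I would then label a merely helpful region essential and spend weeks dissecting it.

So the primers must wait until the unshifted deletions have been retested, since the extract blot cannot show that they are unphosphorylated. I will book time to grow enough untreated and irradiated cells for 10 mg of protein each, immunoprecipitate through the tag, and blot separately for phospho-S345 and the tag. Wild type must respond, while S345A and vector must lack the phospho-band. I will order primers for regions whose deletion leaves no induced band despite recovery comparable to wild type.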